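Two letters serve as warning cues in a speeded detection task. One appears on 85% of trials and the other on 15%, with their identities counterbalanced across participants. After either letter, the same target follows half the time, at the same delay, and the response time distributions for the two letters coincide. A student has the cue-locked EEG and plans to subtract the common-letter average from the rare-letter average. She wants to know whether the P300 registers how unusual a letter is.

Model the mean amplitude after a letter as A = b + rR + up. Here b is baseline, R is 1 for the rare letter and 0 otherwise, r is the rarity response, p is the fraction of trials on which the person prepares, and u is the amplitude accompanying preparation. Subtraction gives

D = r + u(p_rare − p_common).

The second term causes trouble when one cue makes the target more likely. People then prepare more often after that cue, and D can reflect their use of it. Interpreting D would require comparing cues at matched response times, and fast with slow trials within a cue. Reports of that effect are mixed, so it needs checking in any such design.

In this task, both letters predict the same target with equal probability and timing. Neither gives more reason to prepare, and the coinciding response times bear this out. The preparation terms cancel, leaving D = r.

The student should go ahead. She can calculate each participant's rare-minus-common parietal amplitude at about 300–600 ms, ending before target onset, and report the group mean with its confidence interval.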